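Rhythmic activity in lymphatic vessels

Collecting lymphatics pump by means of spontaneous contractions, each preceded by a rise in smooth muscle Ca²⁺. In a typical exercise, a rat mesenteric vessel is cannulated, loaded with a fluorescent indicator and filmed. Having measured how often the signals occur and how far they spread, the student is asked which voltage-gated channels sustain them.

Test nicardipine, isradipine and the T-type blocker TTA-A2 on separate vessels, in tenfold increments from 1 nM to 10 µM, beside vehicle controls. A lone dihydropyridine can mislead in either direction: relatively insensitive Cav1.3 channels may keep working, while isradipine may also inhibit T-type channels. Submicromolar suppression by both dihydropyridines favours L-type dependence. An effect of isradipine without one of nicardipine leaves the target unresolved, even when TTA-A2 indicates T-type participation. This caution rests on limited evidence from mouse renal pelvis, so let the curves show whether it applies to lymphatics.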